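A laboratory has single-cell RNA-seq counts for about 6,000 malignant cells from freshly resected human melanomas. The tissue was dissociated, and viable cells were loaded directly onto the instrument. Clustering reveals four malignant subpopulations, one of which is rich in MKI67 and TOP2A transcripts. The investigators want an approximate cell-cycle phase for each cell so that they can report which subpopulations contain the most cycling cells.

Use Seurat's CellCycleScoring with its default gene lists, and read the labels as approximate phases.

These defaults can mislead badly when purified S-phase cells from a distant system, such as mouse embryonic stem cells, are scored alone. Both scores can then be negative in most cells, which are labeled G1 although they are replicating. Species or cell-type mismatch is the suspected cause, and staging such cells calls for markers derived against their own DNA replication. Here the material is human melanoma, the kind of tissue from which the default lists came, and it was not selected by phase. There is no reason to derive new markers.

Proceed as follows.

1. Remove damaged cells and likely doublets, and log-normalize the counts with NormalizeData.
2. Take the s.genes and g2m.genes lists from cc.genes.updated.2019, and confirm that most of their symbols appear in the matrix.
3. Pass the lists to CellCycleScoring as s.features and g2m.features. Score all four subpopulations together so that they share the same control genes.
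4. Read the Phase column. A cell is labeled G1 if both scores are negative, and otherwise takes the phase with the higher score.
5. Plot the two scores against each other. As a routine check, confirm that PCNA and the MCM genes are enriched among S calls, and that TOP2A and MKI67 are enriched among G2/M calls.
6. For each subpopulation within each tumor, calculate the cycling fraction as (S calls + G2/M calls) / total cells. Treat tumors as the replicates when comparing subpopulations.

Report the remaining cells as G0/G1, since the scores do not separate quiescent cells from those in G1. Cells with scores close to zero have uncertain labels, so give little weight to small differences between subpopulations. For identifying which groups in these tumors are most proliferative, the standard analysis is sufficient.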